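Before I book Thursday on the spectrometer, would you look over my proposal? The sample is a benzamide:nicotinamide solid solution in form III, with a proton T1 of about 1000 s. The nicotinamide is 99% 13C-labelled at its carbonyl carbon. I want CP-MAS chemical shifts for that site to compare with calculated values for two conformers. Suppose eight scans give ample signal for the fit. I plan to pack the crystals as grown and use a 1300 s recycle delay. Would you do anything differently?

Run the crystals as grown, just as you propose. Your delay is 1.3 times the proton T1, which gives about the best sensitivity per unit time, and eight scans will take just under three hours.

A T1 this long becomes prohibitive when weak guest peaks at natural abundance demand tens of thousands of scans. In that situation I would test dry milling with a little anhydrous CuCl2, which can greatly shorten T1 in this solid solution, although the evidence is thin. Your label supplies about ninety times the natural amount of 13C at the site you care about, and a handful of scans is enough. Saving those few hours would not justify contaminating labelled material with copper, spending time on milling controls or risking broader lines.

Set the magic angle, cross-polarization match and decoupling on a quickly relaxing standard, so that you aren't waiting twenty minutes between adjustments. Reference the shift scale, insert your sample, retune and let the protons polarize before starting. Book about half a day and collect your eight scans on the untreated sample.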